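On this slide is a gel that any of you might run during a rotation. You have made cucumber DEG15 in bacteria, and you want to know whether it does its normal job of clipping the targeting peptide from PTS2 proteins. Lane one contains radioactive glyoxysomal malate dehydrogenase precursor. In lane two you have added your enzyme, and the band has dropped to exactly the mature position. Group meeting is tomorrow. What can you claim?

You can claim that you have a protease. That junction is so easy to cut that an unrelated enzyme, or DEG15 chewing indiscriminately, gives the same band. So repeat the experiment with thiolase and glyoxysomal citrate synthase precursors, and insist on crisp mature bands from both, absent with buffer or dead enzyme. Your bacterial protein may manage neither, even with calcium and calmodulin. The evidence here is thin, so check your assay with dimer from plants if you can. If your batches keep failing, keep your standard and complement a deg15 knockout.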